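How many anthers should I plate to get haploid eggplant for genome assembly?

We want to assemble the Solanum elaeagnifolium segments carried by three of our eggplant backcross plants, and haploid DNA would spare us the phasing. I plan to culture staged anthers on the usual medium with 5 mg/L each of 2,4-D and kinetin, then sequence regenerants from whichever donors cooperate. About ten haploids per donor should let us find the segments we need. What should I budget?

Best answer: In some of these backcross lines, the induction medium determines whether you get embryos at all. Well-staged anthers that make only callus on your medium, after about two months, make embryos in about one on 2.2 g/L MS with vitamins, 15 g/L sucrose, 2 mg/L zeatin riboside and 7 g/L Gelrite. With your medium alone, you could reject a perfectly usable donor.

Take 5.5–6 mm anthers, check that they are rich in vacuolate microspores, and divide each bud between your medium and that full recipe. Handle both alike, and count embryos and callus separately at one and two months.

Where the switch works, expect roughly one acclimatised plant from four to six anthers. Most start haploid, but many later double, so run flow cytometry and collect DNA early. Accept a diploid only if nearly all the donor's heterozygous markers have become homozygous.

Pencil in 80 anthers per donor, adopt the zeatin riboside medium wherever it gives more microspore-derived embryos, and set the final number from your own yield.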